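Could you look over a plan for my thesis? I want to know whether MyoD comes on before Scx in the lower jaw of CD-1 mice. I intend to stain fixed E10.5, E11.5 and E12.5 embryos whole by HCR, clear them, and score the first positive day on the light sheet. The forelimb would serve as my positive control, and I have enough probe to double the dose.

Date both genes on fresh-frozen sections. At E11.5, whole mounts leave the jaw negative for Scx even when doubled probe lights up the limb, yet sections reveal low facial Scx. Your control could therefore pass while MyoD gets an unearned lead.

Freeze unfixed embryos from all three stages in OCT, cryosection, run HCR on the slides, and image by confocal without clearing. Score signal that lies within the jaw and exceeds a no-probe slide at identical settings. If the genes tie, examine earlier embryos before ordering them.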